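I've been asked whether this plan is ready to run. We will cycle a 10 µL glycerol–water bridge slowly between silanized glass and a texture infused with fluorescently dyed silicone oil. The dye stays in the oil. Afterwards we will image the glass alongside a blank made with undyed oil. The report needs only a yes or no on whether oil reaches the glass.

A lubricated plate joined by liquid to a plain one makes me pause. Lubricant that crosses over and only partly wets the far side can hold an edge in place. On this sort of glass it roughly doubles the angle range and erases the plateaus, probably through a small ridge, leaving the infused end to slide.

That may well happen here. But to mislead me, it would have to enter through some assumption about angles, forces or edge motion, and I am making none. Oil heaped in a ridge has arrived just as surely as oil spread in a film, and both carry dye.

So the plan is ready. I'll run the cycles, image sample and blank at the same exposure, and report transfer if the contact area fluoresces clearly above the blank.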